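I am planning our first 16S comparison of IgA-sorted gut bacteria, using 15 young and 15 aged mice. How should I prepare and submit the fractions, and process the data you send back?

Submit presort, IgA-positive and IgA-negative fractions from every mouse together, as 90 samples plus controls on one run.

1. Use several cages per age, and mix ages across sorting and extraction batches.
2. Collect similar cell numbers per fraction, ideally a million or more, recording purity and percentage coated.
3. Extract identically with bead beating, including sorting buffer blanks, extraction blanks and a mock community.
4. Send about 20 µl of frozen DNA with fluorometric concentrations, keeping a reserve. Request V4, equimolar pooling and roughly 50,000 reads each.
5. Record each mouse's raw depth imbalance as log2(IgA+ reads / IgA- reads) and plot it by age, since it can distort scores even after rarefying. Then trim primers, filter and subsample to equal depth before DADA2.
6. Screen contaminants, drop sparse taxa and compare log ratios of positive to negative abundance between ages, accounting for cage, batch and multiple testing. Report results with and without depth imbalance as a covariate.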